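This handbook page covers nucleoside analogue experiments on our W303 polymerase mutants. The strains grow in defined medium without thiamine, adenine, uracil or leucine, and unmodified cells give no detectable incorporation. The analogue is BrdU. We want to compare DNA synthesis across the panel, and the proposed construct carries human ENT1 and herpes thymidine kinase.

1. Check the compound, because it determines the enzymes. With araA and araC on this medium, poor initial phosphorylation calls for human adenosine and deoxycytidine kinases, with no transporter. BrdU is a thymidine analogue, so the standard construct is appropriate.
2. Integrate hENT1 and thymidine kinase as proposed. The transporter improves BrdU entry, and the kinase activates it.
3. Pulse all strains equally and detect incorporation with anti-BrdU antibody, including unlabelled cells to establish background.
4. Confirm similar construct expression, so that signal differences reflect DNA synthesis.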